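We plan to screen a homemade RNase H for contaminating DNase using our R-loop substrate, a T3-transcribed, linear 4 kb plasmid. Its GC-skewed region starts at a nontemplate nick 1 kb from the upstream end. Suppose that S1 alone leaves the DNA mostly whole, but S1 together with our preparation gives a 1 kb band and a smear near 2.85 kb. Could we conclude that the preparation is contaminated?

That inference needs RNA removal to leave nothing for S1 to attack, yet one of your DNA strands has an untethered end. A strand that has wandered off and folded may not return when its place falls empty. Here the RNA would be the template's only cover, so even pure enzyme would promote breakage, and you might throw away a good batch.

You could not conclude that. Flaps displaced from a nick often self-pair, seemingly through ordinary hairpins, and RNase H then reveals a gap that S1 cuts. Your band would be the fragment ending at the nick, and your smear the downstream 3 kb minus about 150 nucleotides of hybrid.

Run a certified DNase-free RNase H alongside at matched activity, which should give the same pattern. Test for contamination separately, by incubating your preparation with untranscribed supercoiled, linear and single-stranded DNA, without S1.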